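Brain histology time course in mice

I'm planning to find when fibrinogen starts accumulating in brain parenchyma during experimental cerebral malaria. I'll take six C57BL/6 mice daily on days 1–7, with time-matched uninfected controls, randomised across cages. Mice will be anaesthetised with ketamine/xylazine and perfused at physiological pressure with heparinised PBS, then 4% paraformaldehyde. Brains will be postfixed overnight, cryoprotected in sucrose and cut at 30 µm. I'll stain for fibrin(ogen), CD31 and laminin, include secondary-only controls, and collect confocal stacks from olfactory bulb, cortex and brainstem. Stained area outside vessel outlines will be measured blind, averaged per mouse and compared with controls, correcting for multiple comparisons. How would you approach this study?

The main way this measurement could mislead is by counting fibrin inside vessels as leakage. In cerebral malaria, obstructed vessels may not clear during perfusion, and heparin will not dissolve existing clots, so infected brains can retain more signal even with an intact barrier. Your design handles this by scoring outside vessel outlines in confocal stacks. Laminin preserves the outline where CD31 weakens and helps distinguish perivascular deposits from those in the parenchyma.

Leaked mouse IgG could attract a cross-reactive secondary antibody, but secondary-only sections from infected brains would reveal that, along with autofluorescence from haemorrhages. Perfusion at physiological pressure is unlikely to create much leakage, and most plasma is cleared early in the flush. Some soluble fibrinogen may wash out, but retained material is a reasonable measure of accumulation.

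Timing deserves more thought. Assuming you are using Plasmodium berghei ANKA, C57BL/6 mice often deteriorate quickly from roughly day 6, so some assigned to day 7 may reach humane endpoints first. The remaining animals could then understate late deposition. That would matter for estimating the peak, but much less for finding the onset, which should precede or accompany severe signs and be captured by your earlier daily groups. Early leakage is also patchy, although including the olfactory bulb and brainstem gives you a good chance of finding it.

I would go ahead as planned. Read the first day with a clear excess over controls as the onset of detectable extravascular fibrin(ogen) in that region, bearing in mind that sparse deposits or leakage of smaller molecules may come earlier. I am fairly confident that the risk of a false early signal is low, and somewhat less sure that onset will resolve to a single day, because mice progress at different rates.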